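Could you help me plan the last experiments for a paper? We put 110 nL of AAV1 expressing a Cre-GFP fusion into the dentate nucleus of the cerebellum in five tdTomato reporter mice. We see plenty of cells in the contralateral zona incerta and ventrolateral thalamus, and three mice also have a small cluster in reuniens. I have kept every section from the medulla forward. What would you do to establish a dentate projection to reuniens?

Most people would recheck the injection borders and add mice. Neither settles this, because a well-contained injection can repeatedly infect the parabrachial nucleus, which supplies reuniens itself. Virus probably gets there along the superior cerebellar peduncle, although the evidence is thin and the route is inferred.

Start with your saved pontine sections. Work forward along the peduncle through every ipsilateral parabrachial subdivision, including the external lateral. Red cells prove little, since dentate axons also end there. Lock your microscope settings and judge nuclear GFP against two references: the dentate core for direct infection, and ventrolateral thalamus for weak transsynaptic signal. Treat the match as approximate. Scan the adjoining cerebellar, vestibular, and cochlear nuclei too.

Then look for dense ipsilateral central and basomedial amygdala fibers. Set aside mice with those or with substantial parabrachial infection. Ask whether your three reuniens-positive animals have more infection than the other two.

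Make any new injections smaller and more dorsal. Finally, put a retrograde tracer into reuniens and look for dentate somata. Until that confirms the connection, call it unresolved.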